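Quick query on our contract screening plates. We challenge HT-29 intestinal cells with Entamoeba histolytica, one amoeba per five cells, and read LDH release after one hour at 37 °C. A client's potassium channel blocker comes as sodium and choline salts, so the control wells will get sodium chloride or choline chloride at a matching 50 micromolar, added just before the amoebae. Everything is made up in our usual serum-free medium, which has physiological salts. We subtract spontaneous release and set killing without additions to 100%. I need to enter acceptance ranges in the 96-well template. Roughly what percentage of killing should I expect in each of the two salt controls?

The concentration largely settles this. A medium with physiological salts already contains roughly 140 millimolar sodium and 120 millimolar chloride, so another 50 micromolar changes either by about 0.04%. Each salt adds about 0.1 milliosmole per litre to a background near 300. Amoebic killing can depend on host ion movements, but disturbing those through bulk salt or osmolarity would take additions hundreds of times larger.

Choline deserves a separate look because it is a quaternary ammonium ion and has biological activity of its own. Its weak block of potassium channels, however, requires millimolar concentrations, and appreciable stimulation of cholinergic receptors generally needs well above 50 micromolar. Both the cells and the amoebae can use it for phospholipid synthesis, but ordinary culture media already supply it at around ten to several tens of micromolar. With no preincubation and only an hour of contact, a nutritional effect on lysis is implausible. Nor is this a sodium replacement experiment, since all the normal sodium remains.

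The readout offers no reason for the controls to separate either. Neither salt at this level should inhibit LDH, interfere with its detection or make HT-29 cells leak, so the usual spontaneous release subtraction holds. Amoebic potency will vary between days, and the one to five ratio does not fix the absolute fraction of cells lysed. Your normalisation removes that shared variation, leaving mainly well-to-well differences in monolayer density and amoeba delivery. Those affect both salts equally and justify a common range.

Expect about 100% of the no-addition killing in both the sodium chloride and choline chloride controls, and enter 85 to 115% for each replicate mean. I am very confident that neither salt will have a measurable effect. The width of the range is a practical allowance for ordinary assay scatter.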